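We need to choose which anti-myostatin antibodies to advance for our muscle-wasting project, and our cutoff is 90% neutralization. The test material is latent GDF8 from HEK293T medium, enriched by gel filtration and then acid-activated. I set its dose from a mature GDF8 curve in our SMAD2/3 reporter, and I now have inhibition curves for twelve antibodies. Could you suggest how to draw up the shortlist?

First establish how much signal is GDF8. Acid can activate host contaminants that your curve counts as ligand, making even a perfect antibody miss your cutoff.

Rerun below saturation, including wells with 100 nM GASP1, a selective antagonist that should silence comparable mature GDF8. Convert responses to concentrations, then calculate percent neutralization as 100 × (uninhibited − antibody) ÷ (uninhibited − GASP1). Check that identically purified, acidified empty-vector medium resembles the GASP1 remainder, and repurify if that dominates. Confirm your material and finalists without acid, using reporter cells expressing the activating protease TLL2.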